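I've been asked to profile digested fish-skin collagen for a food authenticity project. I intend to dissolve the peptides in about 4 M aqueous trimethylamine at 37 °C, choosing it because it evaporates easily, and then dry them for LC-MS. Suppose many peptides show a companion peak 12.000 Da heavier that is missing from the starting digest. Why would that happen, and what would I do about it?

My first suspect would be the base. Molar triethylamine and tripropylamine add 26 and 40 Da to peptides because trace aldehydes in them condense with loss of water. Trimethylamine adds 12 Da, though the evidence is thinner, and formaldehyde is only the probable cause. The mass would fit, but it wouldn't prove that source or reveal the product's structure. Easy evaporation is no protection, since these adducts survive drying.

I'll search for +12.000 Da on N-termini and lysines and repeat the incubation with a non-amine base at identical pH. If both samples have the adduct, I'll hunt for another aldehyde source. Headspace GC-MS is a better check on the bottle than proton NMR.

If I must keep trimethylamine, I can try n-propylamine pretreatment. The triethylamine recipe uses 12 μmol per 179 μmol base in about 40 μL, with 20 minutes at room temperature before adding 2 nmol peptide. The chemistry should transfer, but that dose may fall short. I'll exclude the companions as species markers and adopt a preparation only after confirming that they vanish.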